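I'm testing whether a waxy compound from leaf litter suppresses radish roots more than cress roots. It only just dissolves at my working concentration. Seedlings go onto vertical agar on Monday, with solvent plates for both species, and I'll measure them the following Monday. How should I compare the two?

Visit the plates every day. A barely soluble compound may act only briefly, and a week's total would bury that response under later normal growth. Rapamycin can behave this way, possibly by precipitating, but your compound needs its own check.

Mark the tips at transfer and at 24-hour intervals. Divide each day's mean treated elongation by the same species' mean solvent elongation that day, and plot the results. If they drift back to 1, compare radish and cress over the same early days, before suppression lifts. If suppression persists evenly, use the week's total.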